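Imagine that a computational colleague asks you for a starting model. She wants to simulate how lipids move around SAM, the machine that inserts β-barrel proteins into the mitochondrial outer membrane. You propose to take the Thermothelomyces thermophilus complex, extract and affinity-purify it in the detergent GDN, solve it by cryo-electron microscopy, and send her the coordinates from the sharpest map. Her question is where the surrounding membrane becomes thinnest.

Her answer depends on what you put in your first buffer. With ordinary buffers, this fungal complex forms artificial dimers in detergent. Your sharpest map could show one of those pairs, and resolution won't warn you. She would then simulate protein pressed against protein in places where lipid might belong, and extra computing time would not make that starting model right.

So put 200 millimolar arginine into the extraction buffer, and keep it there through the affinity washes and elution. Check the pH once you've added it. For T. thermophilus SAM, this tips the population toward single complexes, and it also works if you extract in LMNG before moving to GDN. Exactly why it works is unsettled.

You can drop the arginine for size exclusion. Now, enriched doesn't mean dimer-free, so take your final concentrated sample and run two gels. An SDS gel tells you whether all the subunits are there. A blue-native gel leaves complexes whole and tells you how much is still paired. When intact singles dominate, collect your images and build her model from those particles.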